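A cell's means of controlling a protein are finite. When the protein is made in large amounts, it may exceed its partners or its disposal routes, and turn up at times when it should be gone.

Consider an amoeba protein that joins the centrosome, the hub of the microtubules, for just minutes around division. An overexpressed fluorescent version can appear to stay throughout the cycle. Tagging the native gene reveals the short visit. The general point is that an observed off state depends on how much protein is being made.

Exercise

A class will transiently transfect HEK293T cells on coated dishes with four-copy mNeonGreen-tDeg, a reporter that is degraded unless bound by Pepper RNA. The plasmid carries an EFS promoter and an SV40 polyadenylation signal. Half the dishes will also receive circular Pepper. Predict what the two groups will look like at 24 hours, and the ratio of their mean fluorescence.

Solution

The reporter corresponds to the centrosomal visitor, and the absence of Pepper to the period when the visitor should be away. Its disappearance depends on removal keeping pace with production. If production wins, the control will read high, and a student predicting black against green will think the switch broken.

Analogy cannot say which promoter is too strong. It is a particular fact that EFS is, in these cells, probably because it overloads degradation. Expect two green populations about twofold apart.

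The reporter has no native gene to tag, so the remedy is to change promoter. Use UbC for nearly dark controls and about tenfold activation. Test miniCMV alongside it, with equal Pepper, expecting a dark control but only about sixfold, since too little expression limits the signal.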